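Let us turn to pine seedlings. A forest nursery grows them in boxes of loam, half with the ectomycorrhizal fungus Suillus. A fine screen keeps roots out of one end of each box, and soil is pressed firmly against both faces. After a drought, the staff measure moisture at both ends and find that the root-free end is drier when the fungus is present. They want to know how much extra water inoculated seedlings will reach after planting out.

Ask yourselves what the control represents. In a forest, water flows toward roots through unbroken soil. In the box, drying loam may pull away from the screen, making a partial air gap however firmly it was packed. A fungus that bridges the gap gets credit for water that would have moved anyway.

So we need two baselines. Prepare several fungus-free cores, 5 cm high and as dense as the boxes, half with screen across the middle. Saturate them and dry them from above, weighing twice a day and logging tensiometers 1.25 cm either side of mid-height. If screened cores develop a bigger potential difference at similar water loss rates, you have a barrier.

Now use the retention curve to express each rooted end's moisture as a potential. Find that value on the upper sensors, read off the lower ones, and translate back into moisture. You have predicted the root-free end with and without a screen.

Do controls fit the first prediction? Then only drying beyond the second suggests a further fungal contribution, allowing for noise, path length and drying speed. Bridging is an inference from thin evidence, so Suillus needs this check itself.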